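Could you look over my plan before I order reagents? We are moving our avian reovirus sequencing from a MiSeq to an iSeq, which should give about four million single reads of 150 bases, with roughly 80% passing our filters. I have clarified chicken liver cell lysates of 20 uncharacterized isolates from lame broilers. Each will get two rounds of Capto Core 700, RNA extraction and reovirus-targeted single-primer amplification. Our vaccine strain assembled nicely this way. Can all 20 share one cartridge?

Not with that preparation. Expect only about 1–5% viral reads from field isolates, whichever sequencer you use. The resin traps molecules below roughly 700 kDa, so large chicken RNAs probably stay with the virions, and the amplification cannot overcome them. A culture-adapted vaccine strain can look far cleaner.

Add host rRNA depletion between extraction and reverse transcription. Hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up on beads. This usually lifts the viral share above half.

For 200× mean depth, each isolate needs 200 × 23,500 / (150 × 0.8 × viral fraction) reads. At 2%, that is nearly two million, so a cartridge holds just two isolates. With depletion, budget a cautious 10% for uncharacterized material, or about 390,000 reads each. Load eight to allow for uneven pooling.

These shares rest on limited evidence, so map that first run to chicken and virus. If it confirms 50%, the remaining twelve will fit comfortably on one cartridge.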